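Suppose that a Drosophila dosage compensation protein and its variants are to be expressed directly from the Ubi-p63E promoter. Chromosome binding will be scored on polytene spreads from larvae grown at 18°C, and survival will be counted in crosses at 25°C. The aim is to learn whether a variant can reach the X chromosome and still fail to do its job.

A quick verdict of "binds but doesn't function" could join observations made at two different protein doses.

Write binding as B(variant, dose at 18°C) and survival as S(variant, dose at 25°C). Using B to explain S assumes that the doses match. A constitutive promoter doesn't guarantee that. Adult msl-1-null females making wild-type MSL1 and MSL2-FLAG from Ubi-p63E at 86Fb contain more of both at 18°C, the reverse of the GAL4/UAS trend. For larvae, males and variants the relationship is unsettled, so it has to be measured.

Divide one cross between the temperatures and collect the tissue you assay, matched for sex and stage. For spreads, that means third-instar salivary glands. Run twofold dilutions on one gel, probe for the protein and its partners, and calculate:

R = (band ÷ total protein at 18°C) ÷ (band ÷ total protein at 25°C).

If R is near 1, keep both temperatures. If it departs from 1 either way, and again in an independent rearing, first try running both assays at one temperature. Join binding to survival only once the key result holds there.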